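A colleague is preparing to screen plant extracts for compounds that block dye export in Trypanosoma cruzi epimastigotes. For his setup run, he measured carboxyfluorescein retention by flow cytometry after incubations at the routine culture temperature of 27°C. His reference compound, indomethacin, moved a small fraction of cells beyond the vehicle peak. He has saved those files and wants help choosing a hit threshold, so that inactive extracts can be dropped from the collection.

A threshold drawn from these files could discard useful extracts, because even the reference inhibitor hardly separates from vehicle. Temperature is the first thing to fix. Indomethacin can shift around half the cells at 37°C while looking weak at 27°C, probably because cool controls retain much of their dye anyway.

He should redo the setup at 37°C and 27°C side by side. Suitable references are about 600 µM indomethacin, 7.5 mM probenecid and 200 µM MK-571 in RPMI. An hour's pretreatment with 40 mM azide, run in glucose-free PBS with its own control, tests energy dependence.

Cells should receive 5 µM carboxyfluorescein diacetate for 30 minutes, a wash and 30 minutes in prewarmed dye-free medium, with transport inhibitors present throughout. After chilling, he should score the percentage above the matched control's 95th percentile, minus the control's own percentage.

He can set the cutoff once replicate references separate reliably from vehicle. Hits need a viability check at 37°C and a post-loading sample to exclude altered uptake. Warming does not help every treatment, so he should pilot some extracts at both temperatures before dropping any.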